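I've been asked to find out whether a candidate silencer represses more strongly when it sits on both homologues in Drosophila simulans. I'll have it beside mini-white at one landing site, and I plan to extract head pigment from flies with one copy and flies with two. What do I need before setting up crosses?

At some D. melanogaster landing sites, a split mini-white with no added fragment gives homozygotes several times to roughly ten times the pigment of heterozygotes. Expecting twice as much can therefore hide extra repression in homozygotes. I can't assume that my simulans site behaves either way, so I need its own baseline.

I'll put the empty reporter at that site and measure background-subtracted pigment in all four genotypes, matching age and sex. Then I'll divide my candidate's heterozygote/homozygote ratio by the empty reporter's and follow up scores clearly above 1.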